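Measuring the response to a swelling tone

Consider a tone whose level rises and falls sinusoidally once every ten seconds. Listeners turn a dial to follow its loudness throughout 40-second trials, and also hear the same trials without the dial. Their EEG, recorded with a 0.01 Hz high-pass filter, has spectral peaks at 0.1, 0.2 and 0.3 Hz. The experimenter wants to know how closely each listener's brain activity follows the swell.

Score 0.1 Hz by itself, however convincing the other peaks look. Continuous rating can create harmonics with little effect on the fundamental, so adding the three peaks could mostly measure the dial task. Admit a harmonic only if it survives in the dial-free trials, and measure it there.

Clean the trials before scoring, because rising loudness can evoke brief deflections whose repetition imitates an oscillation. In both conditions, smooth each trial with a 0.5-second moving mean. Pass that copy through a 2-second median filter and a Gaussian filter (1-second full width at half maximum). Take the original, subtract the first copy, and add the second.

Fourier transform each cleaned trial and average log power over trials in a predefined central cluster. From the value at 0.1 Hz, subtract the mean of those at 0.075 and 0.125 Hz.

Require scores above zero across listeners and phase coherence across trials above chance. Sound may fail these checks once cleaned. In that case, report no reliable response, remembering that the evidence is too thin to say slow sound never entrains.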